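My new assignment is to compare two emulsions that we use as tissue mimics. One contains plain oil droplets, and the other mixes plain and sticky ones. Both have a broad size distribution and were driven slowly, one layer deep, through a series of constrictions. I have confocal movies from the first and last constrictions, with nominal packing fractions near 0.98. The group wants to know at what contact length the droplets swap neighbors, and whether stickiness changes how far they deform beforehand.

I should start both emulsions at a flat contact length of one junction width, then locate the real onset of collapse in the images. Assuming that plain droplets hold on until their water junctions touch would tempt me to blame any remaining length on adhesion. Yet plain droplets can also lose a sizable contact within tens of milliseconds, even in slow flow. The evidence covers just one emulsion system, so I need to check ours.

My main task is to trace many swaps in each sample, logging flat length, junction width and the distance between junction centers where shrinkage suddenly accelerates. I'll request different frame rates and shear rates to see whether that threshold holds.

Next comes the equatorial packing fraction φ for every movie. Mixtures with strong adhesion differences can compact over repeated cycles, and packing may affect yielding more than stickiness does. I must compare at equal φ.

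For deformation, I'll build triangles from droplet centers and area-average their elongation tensors Q, each directed along the long axis with magnitude ln(aspect ratio)/2. Dividing the time average of dQxx/dt, taken along the flow, by the time average of the pure shear rate Vxx gives the reversible fraction f.

Then I'll set q = sign(Vxx)Qxx and extract the yield elongation Q* and width λ from f = 1 − 0.5 exp[(q−Q*)/λ]. I'll integrate dQxx/dt = fVxx as a check against the filmed shapes, using only runs where relaxation keeps up with shear.

The last step would be quasistatic vertex simulations with our polydispersity and strain amplitude, varying α in ℓ = α√((1−φ)/ρ), with ρ droplets per area, to match Q*(φ) and compare with the imaged separations. However, the provisional α = 4.4 gives ℓ√ρ ≈ 0.62 here, twice the reliable limit. The classical 2.0 would fit under that limit but delay yielding. Unless φ exceeds about 0.995, my answer must come from imaging.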